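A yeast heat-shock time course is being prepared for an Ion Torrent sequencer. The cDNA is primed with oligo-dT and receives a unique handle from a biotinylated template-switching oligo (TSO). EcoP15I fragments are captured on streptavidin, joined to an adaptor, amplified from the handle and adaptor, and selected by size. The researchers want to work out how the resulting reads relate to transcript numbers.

Whatever the sequencer, a molecule's contribution follows from the steps it passes:

Reads ∝ amount formed × fraction captured × fraction ligated × PCR gain × fraction surviving size selection.

A true tag has biotin and both priming sites, so twelve ideal cycles multiply it about 4,000-fold.

Now suppose reverse transcriptase copies the oligo-dT primer to its free 5′ end and switches onto the TSO. This product also gains biotin and the handle. If its size fits, every later factor resembles a true tag's, leaving only formation to control. A bulky 5′ group should hinder that formation.

If the group is biotin-TEG, poly(A)-end fragments get captured too. Without the TSO handle, however, they should grow only linearly, around twelvefold. That margin disappears if the oligos share a handle or capture alone selects 5′ ends.

It follows that both oligo-dT and TSO should carry 5′ biotin-TEG. The mechanism is untested, and the suppression has only slight, qualitative support. Split one RNA sample between modified and plain primers, then compare the fractions of unfiltered reads containing primer sequence in either direction.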